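Recalibrating bottle doses for glazed tiles

In mosquito resistance testing, it is unsafe to convert a bottle dose to the same mass per area on glazed tiles and read survival as resistance. In Anopheles, clothianidin, imidacloprid and flupyradifurone applied with the adjuvant MERO are less potent on tiles, with gaps reaching about 200-fold, so susceptible mosquitoes can look resistant. Clothianidin is also far more sensitive to MERO concentration on tiles than in bottles.

Settle the MERO level first. For clothianidin, use 2000 ppm rather than the 800 ppm recommended for bottles; this narrows the gap from over a hundredfold to roughly tenfold. Start at 2000 ppm for the other two compounds as well. This exceeds the WHO sublethal levels of 200–1500 ppm, so include MERO-only controls alongside uncoated and acetone-only tiles.

Then calibrate with a susceptible colony. One workable method is to spread 1125 µl of acetone-based solution on a 15 × 15 cm tile and dry it for 60 minutes; multiplying mg/ml by 50 gives mg/m². Span several orders of magnitude up to 500 mg/m², though flupyradifurone will probably need more for full kill. Expose triplicate groups of 10 non-blood-fed females, aged 2–3 days, for 30 minutes. Provide 10% dextrose after 4 hours and score at 24 hours. Apply Abbott's correction for 5–20% control mortality, discard runs above 20%, and fit a dose-response curve.

The cause of the gap is unknown, but ceramic versus glass is not the main explanation. MERO may affect how available the deposit is, or these compounds may absorb slowly and lose more from the shorter exposure on tiles. Calibration helps either way.

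If your system differs, expose susceptible females on tiles at your species' area-matched bottle dose. If fewer than 98% die, that dose is too low to diagnose resistance. For a provisional discriminating dose, the first thing to try is twice the tile LC99.9; formal doses require multi-centre validation.

The gap is established in Anopheles stephensi SDA500, so assume other species and populations need their own calibration. Pyrethroids, bendiocarb and pirimiphos-methyl in plain acetone show no comparable gap, making area conversion a reasonable starting point for them. Even so, permethrin at the bottle dose can misclassify susceptible mosquitoes in either format.

By default, start plain-acetone insecticides at the area-matched dose alongside a susceptible colony, and give every MERO-dependent insecticide its own tile curve at 2000 ppm MERO before calling survivors resistant.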